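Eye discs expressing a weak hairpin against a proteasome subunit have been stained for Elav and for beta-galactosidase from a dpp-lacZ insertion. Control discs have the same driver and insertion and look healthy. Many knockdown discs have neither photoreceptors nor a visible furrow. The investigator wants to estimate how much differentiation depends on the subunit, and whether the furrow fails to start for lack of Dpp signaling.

The usual calculation subtracts control from knockdown and assumes that the shared reporter cancels, but any interaction survives that subtraction. Let Y be Elav-positive area divided by eye field area. With baseline B, reporter effect R, knockdown effect K and interaction X, the genotypes give:

Y(driver) = B

Y(driver, reporter) = B + R

Y(driver, RNAi) = B + K

Y(driver, both) = B + R + K + X

The existing comparison yields K + X. Healthy controls suggest that R is small but say nothing about X, which can be large near a threshold. A furrow that would have crept forward may then never appear.

Raise all four genotypes together. The third minus the first gives K, and subtracting K from the fourth minus the second gives X. How often X matters is unknown, so estimate it with a confidence interval. Accept the reporter only if X is near zero while Y still has room to fall.

Make the diagnosis in the third genotype. Posterior medial photoreceptors there establish initiation, and phospho-Mad, compared with driver alone, measures Dpp activity.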